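Spin virus-like particles through a sucrose cushion, and small membrane vesicles from the same cells come down with them. Attach dye to the preparation, and those vesicles can capture almost all of it, probably because their surface proteins differ. The tube glows while most of your intended particles stay dim.

Or consider scoring a recovery drink by subtracting urine from the volume swallowed. A rich milk drink may be poorly absorbed, sending water out in the stool, and that lost water is scored as kept. Comparing it with a weaker drink doesn't cancel the error, because the stool losses differ.

Both readings include something that their interpretation leaves out.

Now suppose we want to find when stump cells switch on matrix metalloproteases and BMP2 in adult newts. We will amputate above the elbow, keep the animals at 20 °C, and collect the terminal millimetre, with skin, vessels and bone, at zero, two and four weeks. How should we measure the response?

An extract would add together everything in that millimetre, and any growing contribution would be read as a response of the cells we had in mind. Stump cells are our intended particles, and blood cells are the vesicles. As with the two drinks, the extra need not be equal across the comparison, so day zero cannot correct it. We might time the arrival of blood and call it gene activation.

That is possible because newt erythrocytes are nucleated and can express these genes, as well as TGFβ1. They can gather in dilated stump capillaries and later in blastema vessels. Experience varies among labs, so find out directly.

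Run whole blood beside each stage. If it is positive, wash the cells on a 15 µm mesh and spin the retained ones through 30% Ficoll at 100 g for 20 minutes. Check purity, then assay with and without reverse transcriptase. Finally, use in situ hybridization at every stage, and date the response from its appearance in resident cells.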